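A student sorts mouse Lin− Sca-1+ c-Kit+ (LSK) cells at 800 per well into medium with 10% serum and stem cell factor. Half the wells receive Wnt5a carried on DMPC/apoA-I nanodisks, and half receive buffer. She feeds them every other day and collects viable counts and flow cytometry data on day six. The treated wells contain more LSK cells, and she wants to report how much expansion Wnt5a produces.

**1. What must she add before assigning the gain to Wnt5a?**

She must repeat the experiment with empty-disk wells alongside buffer and loaded disks. In serum with stem cell factor, cargo-free disks can raise both the total count and the absolute LSK number, so her present comparison probably credits Wnt5a with some of the carrier's work.

The disks should match in lipid composition, lipid and apoA-I dose, and feeding schedule, remembering that loaded preparations may also contain empty particles. She should equalize residual detergent and titrate empty disks over all six days.

**2. How should she calculate the effects?**

For each well, LSK number equals the viable count multiplied by the LSK fraction of viable cells. She should report total and LSK counts, because a steady percentage can conceal growth. Within each independent experiment, she calculates two ratios for each count:

- The carrier effect is empty disks divided by buffer.
- The added Wnt5a effect is loaded disks divided by empty disks.

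She then uses paired comparisons across experiments. If she also measures labeled-disk uptake, she should report signal per cell within each gate and include an early sample, since division dilutes the label.

**3. Could she skip the extra wells because HDL suppresses progenitors, or if empty disks leave β-catenin unchanged?**

Neither argument holds. Suppression is known mainly from mutant or fat-fed mice and LDL-stimulated cultures, where HDL may be reversing cholesterol-driven proliferation. It does not predict what disks alone do to normal sorted cells. Disks can also expand those cells without detectable β-catenin stabilization, so growth needs its own measurement.

The evidence for this expansion is limited and its mechanism is unknown. Her own controls must establish its direction and size, especially if she changes the medium or dose. Any claim about functional stem cells also requires transplantation.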